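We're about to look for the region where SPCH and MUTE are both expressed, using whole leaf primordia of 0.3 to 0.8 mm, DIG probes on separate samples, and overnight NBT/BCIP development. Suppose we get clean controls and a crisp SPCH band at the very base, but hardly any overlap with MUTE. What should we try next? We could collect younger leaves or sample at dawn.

Before changing the plants, consider what that result would rest on. Two patterns can seem barely to meet when the thin outskirts of one go unrecorded. A crisp band shows that detection works where the target is plentiful, and says little about places where it is scarce.

SPCH can have just such outskirts, single cells lying well above the basal band and within MUTE territory. Colorimetric detection can miss them, probably owing to lower sensitivity, which would cut off the very overlap you want. It doesn't do so in every species, but new stages stained the same way would leave the question open.

I'd repeat the same stages with tyramide amplification, still on separate samples. Quench and block, then apply mouse anti-DIG, peroxidase-conjugated anti-mouse and Alexa Fluor 488 tyramide, with conditions that leave sense samples empty. Clear for two days in ClearSee containing 1% Calcofluor White, and search confocal stacks all the way to the apex for granular clusters inside cell outlines.

If you then want both transcripts in the same cell, hybridize DIG-SPCH with FITC-MUTE, inactivating the first peroxidase before detecting the second probe. There may be only three to six double-positive cells per primordium, so examine at least a dozen, and swap the labels before accepting a negative.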